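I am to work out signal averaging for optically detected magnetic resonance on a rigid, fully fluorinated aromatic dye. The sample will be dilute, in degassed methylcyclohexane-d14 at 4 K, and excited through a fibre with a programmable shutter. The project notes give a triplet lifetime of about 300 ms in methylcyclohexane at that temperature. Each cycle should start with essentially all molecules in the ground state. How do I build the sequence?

The recovery I depend on takes a long time, and my only figure for it comes from different surroundings. An excited population drains through all available channels at once. If they total just a few per second, closing even a tiny one noticeably delays recovery.

Here the total is 3.3 s⁻¹, and the channel that might close is loss to the protonated solvent. Taking away 1 s⁻¹ would give about 430 ms. A wait based on the notes would then carry extra triplets into each cycle and distort my starting populations.

Having no hydrogen in the dye is no guarantee. A hydrogen-free fullerene triplet can live about a third longer when only its toluene glass is deuterated, probably because the solvent vibrations take up energy less readily. I can't assume the same size for this dye, so I must measure it.

I will begin with 5 s dark intervals and record 3 s of phosphorescence from the actual sample. Since the sublevels may decay separately at 4 K, I will use the slowest component, and wait at least 4.6 times its lifetime for 1% survival. Finally, I will double that wait and check that the signal per cycle holds steady.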